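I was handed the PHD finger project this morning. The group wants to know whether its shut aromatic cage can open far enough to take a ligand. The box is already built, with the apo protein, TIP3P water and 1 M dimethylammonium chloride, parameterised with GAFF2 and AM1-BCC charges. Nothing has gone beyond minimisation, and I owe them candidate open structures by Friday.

A rushed answer would present the biggest conformational cluster and declare the cage permanently shut. Closed states usually dominate, so I need to leave time for the rare ones.

Does the box need changing first? At around 1 M, probes with aromatic rings can π-stack even when they are all positively charged, which leaves fewer free to visit the pocket. That would call for a repulsive dummy atom at each ring centre. My probe is dimethylammonium, though, a small aliphatic ion with no ring to stack. The only aromatic rings here belong to the protein, so I will keep the parameters as supplied.

I will equilibrate, launch ten 20 ns replicas and analyse the last 10 ns of each. After grouping frames by cage side-chain RMSD, I will measure pocket volume and cross-cage distance, then look at the representatives myself. A separate acetonitrile set will supply a neutral probe. Any candidate I send on Friday should let me dock a known ligand to within 2 Å of its experimental pose.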